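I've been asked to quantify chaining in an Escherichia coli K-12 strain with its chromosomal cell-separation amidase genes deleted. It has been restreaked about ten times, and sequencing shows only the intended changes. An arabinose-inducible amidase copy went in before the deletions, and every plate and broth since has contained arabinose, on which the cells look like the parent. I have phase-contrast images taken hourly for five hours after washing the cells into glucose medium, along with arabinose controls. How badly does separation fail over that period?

Do those ten restreaks matter? They would if the cells had spent them without the enzyme. An amidase mutant propagated in that state can recover much of its growth and lose its longest chains within a few passages, even while its genome looks clean. I would then need fresh isolates to compare with their descendants.

But the inducible copy was there before the deletions and has been switched on throughout. These cells were separating normally at every restreak, so they had no defect to adapt to. Their shortage of amidase began at the wash, and my images start there. I can analyze what I have.

I'll count cells per chain in randomly chosen fields at each hour, keep clumps in the tally, and plot the distributions against the matching arabinose controls. Each independent culture counts as one replicate. I expect some lag while the existing enzyme is diluted, so I'll report chaining against time since the wash. There is no reason to rebuild the strain or add a passage series.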